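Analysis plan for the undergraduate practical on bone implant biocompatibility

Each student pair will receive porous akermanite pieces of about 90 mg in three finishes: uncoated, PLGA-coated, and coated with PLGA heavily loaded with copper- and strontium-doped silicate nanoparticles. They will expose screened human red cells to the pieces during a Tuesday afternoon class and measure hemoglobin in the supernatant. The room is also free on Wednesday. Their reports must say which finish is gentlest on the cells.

The main outcome will be hemolysis at 24 hours, reported beside a one-hour value. Tuesday's reading alone would suggest that the finishes are equivalent. By Wednesday, expect lysis of around a third of the cells for uncoated pieces and a fifth for PLGA, but a reading near 2% with nanoparticles.

1. Pairs will incubate independent triplicates for each duration at 37 °C in sterile isotonic buffer, holding scaffold mass, volume and cell concentration fixed.
2. Both durations will have their own untreated negative, water-lysed positive and cell-free scaffold blanks. Appreciable lysis in a negative will mean repeating with fresher cells.
3. After two spins, students will record supernatant pH and calculate A = (A541 − A700) − blank.
4. Percent hemolysis will be 100 × (A_sample − A_negative)/(A_positive − A_negative), using that duration's controls.
5. To detect hemoglobin adsorption, the demonstrator will hold dilute lysate with and without each finish for 24 hours. Intact-cell counts will replace absorbance for any finish that lowers the signal.

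Students will tabulate both durations and rank the finishes on Wednesday's results.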